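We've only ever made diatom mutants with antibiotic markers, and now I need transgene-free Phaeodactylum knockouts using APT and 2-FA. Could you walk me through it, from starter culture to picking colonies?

You deliver Cas9 ribonucleoproteins (RNPs) against APT and your gene together. Cells losing both APT alleles survive 2-FA, and many also carry your edit.

1. Grow cells in f/2 or L1 at 20 °C to about 2 to 4 million per mL. Pour half-salinity L1 selection plates with 10 µM 2-FA and 5 µg/mL adenine, and check that they kill your wild type. Adenine helps freshly edited knockouts form colonies, but inhibits wild-type cells, so keep it out of routine cultures.
2. Choose one published APT guide and two early coding guides for your gene, avoiding allelic SNPs.
3. Assemble each RNP separately with a slight guide excess for 15 minutes at room temperature, using about 8 µg of Cas9 in total per shot.
4. Spread about 100 million cells centrally on half-salinity agar the day before delivery.
5. Mix the RNPs with washed 0.6 µm gold and air-dry on the macrocarrier. Omit the usual calcium chloride, spermidine and ethanol coating steps, which can damage Cas9.
6. Bombard at 1,550 psi, with three or four shots per target, plus APT-only and no-RNP controls.
7. Recover without selection for two to four days so existing APT protein declines, then spread onto the selection plates.
8. Pick after three to four weeks, expecting a few to tens of colonies per shot. Restreak, since colonies are often mixed, and sequence both alleles.

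Electroporation also works if you lack a gene gun, but optimise it with APT alone first. Leave out carrier DNA, which can integrate, and keep an APT-only line as your phenotyping control.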